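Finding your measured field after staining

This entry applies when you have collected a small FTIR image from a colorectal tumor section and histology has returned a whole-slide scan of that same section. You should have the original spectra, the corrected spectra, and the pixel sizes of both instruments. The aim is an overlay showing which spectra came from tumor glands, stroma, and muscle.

1. Label infrared background 0 by thresholding the original spectra's integrated absorbance. Scattering correction would make empty pixels resemble tissue.

2. Subtract the scan's glass color in optical density space and label near-white pixels 0, so that this label means the same thing in both images.

3. Match pixel sizes and run k-means on the remaining pixels, starting with eight spectral and ten stain clusters, to obtain countable label pairs.

4. At every placement, calculate mutual information (MI) over all labels, the fraction b that is 0 in both images, and the fraction m that is 0 in only one.

5. Choose the highest restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b). Take α = 0.25, keep one logarithm base, and omit the last term if b = 0. This is the essential step. MI alone accepts tumor on glass as agreement and drifts toward background despite its separate label. The added terms discourage that mismatch while letting tissue classes pair freely.

6. Check that glands align, m is small, and the position survives changes in α and cluster counts, because even a failed search has a top score. Serial sections and nonlinear warping remain untested.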